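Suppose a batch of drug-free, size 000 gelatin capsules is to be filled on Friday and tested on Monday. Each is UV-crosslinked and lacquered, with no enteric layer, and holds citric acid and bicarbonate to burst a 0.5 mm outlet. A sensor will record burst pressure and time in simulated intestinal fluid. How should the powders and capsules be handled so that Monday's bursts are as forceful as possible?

Use the citric acid monohydrate undried, and dry the air around it. Assemble the capsules and seal them in foil at 15–19% relative humidity, then store them at room temperature. Omit desiccant, which embrittles gelatin. Monday's bursts will come later than fresh ones, but at similar pressure.

Drying the acid, as one would for effervescent tablets, slows pressurization and sacrifices more than half the burst pressure. The wet outlet probably weakens during the longer soak, although it may instead stretch to failure under sustained load.

A design that also requires unchanged timing needs both acid and air dried, and the lost pressure restored. Replace the lacquer beside the powder with Tecoflex polyurethane, cover body and outlet with enteric Eudragit L100-55, and allow 30 minutes in simulated gastric fluid before intestinal fluid. Covering and waiting together double or triple the pressure. Tecoflex adds more, but does nothing for pressure alone.

Neither route is established beyond three days. For this weekend batch, where force is the only goal, choose undried acid and dry air.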